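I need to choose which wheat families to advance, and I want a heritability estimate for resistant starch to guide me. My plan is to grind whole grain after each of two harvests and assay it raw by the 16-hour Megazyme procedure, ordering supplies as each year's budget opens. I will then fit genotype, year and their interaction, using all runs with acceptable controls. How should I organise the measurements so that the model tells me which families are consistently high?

Ordering supplies annually means that harvest year could coincide exactly with pancreatic α-amylase lot. A different lot alone can double the resistant starch measured in raw wheat wholemeal, and my model would call that a year effect. Filtering on controls won't protect me, because kit controls, like purified high-amylose bread wheat starch, can stay put while the flour shifts.

Could the year term simply absorb it? I can't assume so. The shift may differ among flours, which would leak into the interaction and distort both heritability and my selections.

So I should store the first harvest's grain and assay both harvests with one recorded lot, reserving enough for repeats. Each run will mix years and carry a reference wholemeal as well as the kit controls.

If a second lot becomes necessary, I'll first test well-mixed wholemeal of each kind and one kit control in triplicate with both, changing nothing else. Any shift rules out pooling. I will fit the model only to values from one lot, or from lots that agree on all those flours.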